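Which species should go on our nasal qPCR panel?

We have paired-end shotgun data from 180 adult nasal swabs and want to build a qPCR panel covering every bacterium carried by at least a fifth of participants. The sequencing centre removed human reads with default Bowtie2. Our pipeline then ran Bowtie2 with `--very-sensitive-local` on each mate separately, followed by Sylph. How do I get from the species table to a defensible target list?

Best answer: Before ranking species by prevalence, find out how many detections your second filter removed. In nasal data it can cut Sylph richness by about two-thirds, even after earlier cleaning. Scarce species go first, so a widely carried but low-abundance organism could miss your panel while the abundance plots look normal.

Return to the centre's files and filter against T2T-CHM13 twice, once with default end-to-end alignment and once with your sensitive, unpaired settings. Keep pairs only when both mates survive, and run Sylph identically. For each swab, calculate richness loss as 1 − (sensitive count / default count). Then apply your 20% prevalence cutoff to both tables.

Species that qualify twice are your firmest targets. The others need checking, because local alignment can discard bacterial reads, but leftover human reads may also create false detections. Align the discarded reads to each disputed bacterium and to the human genome. Full-length matches spread across the bacterial genome favour including it, whereas better human matches favour dropping it. Publish both prevalences alongside the final panel.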